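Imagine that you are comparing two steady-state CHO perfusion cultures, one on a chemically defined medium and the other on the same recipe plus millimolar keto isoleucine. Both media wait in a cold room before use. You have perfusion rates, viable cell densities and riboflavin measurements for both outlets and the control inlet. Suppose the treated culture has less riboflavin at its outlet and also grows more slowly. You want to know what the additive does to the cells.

An outlet concentration reflects what entered the vessel, minus what cells took up and what was lost chemically. A low value can come from any of these terms.

**1. Does the lower outlet value show greater uptake?**

No. Keto isoleucine can deplete riboflavin in chilled medium before cells touch it, removing around two-thirds of the LC-MS signal at 10 mM. The control's inlet value would assign any such deficit to the cells.

**2. What could explain a storage loss and the slower growth?**

Accelerated chemical breakdown is the leading explanation for the loss, whether it needs light or runs in darkness. Slower growth could come partly from scarce riboflavin or wholly from the keto acid. If it persists when riboflavin is matched, the shortage is not responsible.

**3. What should you do before reporting uptake?**

Assay each finished inlet medium by standard addition. Calculate q = D × (Cin − Cout)/Xv from that culture's perfusion rate, inlet and outlet concentrations, and viable density. Deduct chemical loss estimated from cell-free medium under culture conditions. Withhold any claim of increased uptake until the treated inlet has been measured.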